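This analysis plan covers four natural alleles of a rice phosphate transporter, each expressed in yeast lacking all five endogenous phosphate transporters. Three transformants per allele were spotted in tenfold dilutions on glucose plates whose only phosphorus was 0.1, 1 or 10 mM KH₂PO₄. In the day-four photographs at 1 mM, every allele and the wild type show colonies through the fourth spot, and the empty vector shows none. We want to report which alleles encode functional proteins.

Colonies arise in this assay when the introduced protein imports enough phosphate to support repeated division. A protein that imports too little can leave a blank spot despite being functional. When that is possible, a second series containing 1 mM glycerol-3-phosphate supplies basal growth against which a small contribution can show. Here, all four alleles support colonies on phosphate alone. There is no negative result to explain, so the existing plates will be analyzed as they stand.

For each transformant, we will record the last dilution showing growth and compare it with the empty vector on the same plate. The primary comparison will use the phosphate concentration that best separates the controls, and the other concentrations will also be reported. An allele will count as complementing if its advantage holds across all three transformants.

Similar spots will not be taken to mean equal transport rates, since growth reflects uptake only indirectly. Any kinetic comparison will use radiolabeled phosphate, and claims about phosphorus nutrition in rice will await experiments in the plant.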